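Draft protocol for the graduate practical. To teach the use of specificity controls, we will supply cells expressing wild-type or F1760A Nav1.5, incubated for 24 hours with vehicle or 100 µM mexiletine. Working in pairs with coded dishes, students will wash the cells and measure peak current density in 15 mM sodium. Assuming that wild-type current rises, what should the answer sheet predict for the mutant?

Comments. This control is borrowed from a different assay of the same drug. Resistance need not transfer between assays, because a ligand can depend on one side chain in one protein state and on another elsewhere.

F1760A resists acute block, but its current still increases after a day in mexiletine. Expect both constructs to rise, which would wrongly teach students that the binding region is uninvolved. Y1767A is the mutant that loses enhancement, probably because the drug contacts that tyrosine during trafficking. Revise as follows.

1. Make Y1767A the principal control, keeping F1760A as an optional contrast.
2. Split each transfection between drug and vehicle, and retain the washout.
3. Hold near −140 mV and confirm full availability.
4. Pool the class's recordings, and predict treated-to-vehicle ratios above one for wild type and F1760A, but near one for Y1767A.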